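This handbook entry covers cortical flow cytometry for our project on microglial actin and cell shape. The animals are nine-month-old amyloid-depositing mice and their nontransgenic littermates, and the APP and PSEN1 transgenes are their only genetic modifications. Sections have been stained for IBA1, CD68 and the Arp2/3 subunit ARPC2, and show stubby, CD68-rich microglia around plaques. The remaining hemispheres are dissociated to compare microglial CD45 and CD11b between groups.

The usual approach selects CD11b-positive cells with low to intermediate CD45, and its weakness is that it misses microglia that lose CD11b. That matters after developmental Arp2/3 loss, when reactive cells can stay CD45-low and split into CD11b-high and CD11b-low populations. Our mice carry only amyloid transgenes and developed with Arp2/3 intact, so use the standard gate.

1. Select live, single CD45-positive cells, because dead cells and doublets distort intensities.
2. Exclude CD3, CD19, Ly6C and Ly6G to remove T cells, B cells, Ly6C-positive monocytes and neutrophils.
3. Gate CD11b-positive cells against a fluorescence-minus-one control, because older microglia are autofluorescent.
4. Include both low and intermediate CD45, because CD45 often rises in amyloid disease and a tight gate would lose responding cells.
5. Record the brightest CD45 events separately, since they may include other macrophages.
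6. Report median CD45, median CD11b and the CD45-intermediate fraction for each mouse, because the animal is the experimental unit.

Read an upward shift as consistent with the ordinary response to plaques.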